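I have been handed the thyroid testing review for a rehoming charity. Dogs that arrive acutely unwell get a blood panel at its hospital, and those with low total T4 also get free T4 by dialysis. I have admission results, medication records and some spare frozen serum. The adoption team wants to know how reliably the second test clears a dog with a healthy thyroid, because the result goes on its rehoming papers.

These results come from two rounds of selection: a dog falls ill, and then its total T4 tests low. Illness can pull free T4 down as well, even without interfering drugs. The familiar "over 80% normal" includes dogs with normal total T4, so it overstates performance in a group selected like mine.

My first job is therefore to ring the laboratory. I need its kit, reference interval and results for euthyroid dogs with low total T4 and similar illness severity.

If it offers only pooled data, I can use p = 1 − f/t, with f the fraction with low free T4 and t the fraction with low total T4. Supposing f were 0.12 and t were 0.30, I would get 60% normal, although the pooled figure would be 88%. I am assuming that high results are rare and that low free T4 always comes with low total T4.

With no local data, I can only say about 40% to nearly 100%. The evidence is scant and inconsistent, with no established explanation, so I should pilot our spare serum. Measurement conditions can move the answer a long way, which means sticking to one laboratory and one thaw.

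Next I need independent evidence of euthyroidism. I will look for normalisation after recovery, two to four weeks after discharge, though chronic cases may need different timing. Until then, no dog's papers should say hypothyroid on these results alone.

I will count one admission sample per confirmed dog and attach an exact binomial interval. To flag borderline lows, I will multiply the lower reference limit by the coefficient of variation there and mark any smaller shortfall. If we try chemiluminescence too, I will use the same aliquot and report classification agreement with Bland-Altman limits, presuming neither method better.

Sighthounds, mildly ill dogs and those on thyroid-suppressing drugs need separate reporting, since the range may not transfer. None of this tells me how well the test detects true hypothyroidism.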